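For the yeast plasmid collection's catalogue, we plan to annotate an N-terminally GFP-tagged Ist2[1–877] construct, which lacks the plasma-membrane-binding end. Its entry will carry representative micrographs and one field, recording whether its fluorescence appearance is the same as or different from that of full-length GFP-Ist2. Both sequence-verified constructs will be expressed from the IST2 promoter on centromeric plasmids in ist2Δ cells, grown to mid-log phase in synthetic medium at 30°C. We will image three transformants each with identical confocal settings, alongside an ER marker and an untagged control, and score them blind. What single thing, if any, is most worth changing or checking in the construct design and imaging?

We are recording only whether two GFP fusions look alike, so a worthwhile change would have to prevent a false "same" or "different". Let's start with the tag. GFP could interfere with targeting, but Ist2 is a multipass ER protein with no cleaved N-terminal signal peptide, and its basic plasma-membrane-binding segment lies at the far end of a long C-terminal linker. GFP can also dimerise weakly and zip ER membranes into stacks, but that is mainly a problem of overexpression. With the native promoter on a centromeric plasmid, we have little reason to expect it.

Next we ask whether the truncation could be masked. Endogenous Ist2 might pair with the shortened protein and hold it at the cortex, but the deletion background removes that route. Scs2 and the tricalbins will still maintain cortical ER, so we may well see peripheral fluorescence without the tail. The ER marker lets us distinguish cortical enrichment from a general ER distribution that includes the nuclear envelope. If removing the tail also alters protein abundance or the amount of cortical ER, that is a real part of the construct's appearance, and our entry makes no claim about mechanism.

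That leaves the imaging. Synthetic medium and the cells themselves contribute background fluorescence, which matters at native expression, but the untagged control shows us that floor. Bleed-through from the marker could add an ER pattern to both samples, although ordinary confocal channel separation deals with this. Plasmid copy number will vary among cells, but with three transformants, identical settings and blind scoring, we are unlikely to mistake a few bright cells for a consistent difference.

None of these poses an appreciable risk of a misleading catalogue entry, so we should go ahead with the constructs and imaging as planned.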